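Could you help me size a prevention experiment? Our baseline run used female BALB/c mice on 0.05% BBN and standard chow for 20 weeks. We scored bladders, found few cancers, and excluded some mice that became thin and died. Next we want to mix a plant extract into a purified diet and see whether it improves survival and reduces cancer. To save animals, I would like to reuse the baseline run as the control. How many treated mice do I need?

Your baseline animals were BALB/c females on chow, so their main cancer was probably in the renal pelvis or ureter. Expect that in almost nine in ten evaluable mice by 17–20 weeks, with bladder cancer in a fifth at most. It is also the likeliest reason for the deaths you excluded.

Purified feed could imitate a treatment effect. An alanine-free purified diet can largely suppress upper tract cancer while bladder cancer still develops. The evidence is sparse and the responsible ingredient unknown, so your formulation needs testing.

1. Replace the historical control with concurrent mice eating the identical base diet without extract.
2. Pilot that diet beside chow, ending around week 17. Watch weight, posture, hematuria, and drinking from month one.
3. Section both kidneys, both full ureters, and the bladder from everyone, including casualties. Invasive upper tract tumors with normal drinking support my explanation.
4. Calculate upper tract incidence as (left-positive + right-positive − bilateral) / examined, then recalculate with unexamined deaths included as negative and as positive.
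5. Base your sample size on the pilot's site-specific range. On chow, allow for losing perhaps a third early.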